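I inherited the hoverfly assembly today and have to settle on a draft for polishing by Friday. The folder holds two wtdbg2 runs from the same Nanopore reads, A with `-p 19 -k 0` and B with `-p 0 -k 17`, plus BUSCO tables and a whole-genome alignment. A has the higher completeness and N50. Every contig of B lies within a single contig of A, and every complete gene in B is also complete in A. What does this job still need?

My instinct is to take A, so I should ask what that would throw away. Switching between compressed and ordinary k-mers can change which genes assemble and where contigs end, and a lower-scoring run deserves merging when it covers the better run's holes. Here, though, B has no complete gene of its own, and none of its contigs links two of A's. Merging would add work and a risk of misjoins with nothing to recover. I will take A, polish it, purge haplotigs according to its coverage histogram, and pass it on for scaffolding.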